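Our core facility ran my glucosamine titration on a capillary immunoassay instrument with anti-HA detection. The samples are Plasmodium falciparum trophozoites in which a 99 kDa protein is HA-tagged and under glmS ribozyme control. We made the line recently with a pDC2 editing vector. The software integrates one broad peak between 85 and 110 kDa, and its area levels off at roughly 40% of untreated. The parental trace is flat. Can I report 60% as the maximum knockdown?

That plateau could come from a second protein in your integration window. Cas9 from pDC2 vectors often carries 3xHA and can remain after selection ends. On blots it appears near 168 kDa, sometimes with a presumed breakdown product near 95 kDa. Anti-HA can detect these in a capillary too, while the parent stays flat.

Look up your vector's tag. If it is HA, rerun stage-matched parent and knockdown samples alongside parasites whose only HA protein is the same Cas9, each with and without glucosamine. Inspect the full traces, allowing for shifted apparent sizes, and require a full-length Cas9 peak in that added control.

The target peak should be missing from both controls and shrink with glucosamine. Leave out any unresponsive peak shared with the Cas9 control, then calculate knockdown as 1 − (treated target area / untreated target area), normalised for loading.

Unresolved peaks call for an antibody against the target or a clone verified as Cas9-free. How often Cas9 lingers is unknown, so check yours by plasmid PCR and anti-Cas9.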